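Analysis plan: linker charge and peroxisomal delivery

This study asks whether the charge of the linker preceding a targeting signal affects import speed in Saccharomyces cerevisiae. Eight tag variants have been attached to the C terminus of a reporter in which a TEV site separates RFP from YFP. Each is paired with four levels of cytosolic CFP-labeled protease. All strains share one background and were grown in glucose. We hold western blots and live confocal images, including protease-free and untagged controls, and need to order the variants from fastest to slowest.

The primary outcome will be the fraction of RFP inside peroxisomes, because RFP stays on whichever side of the membrane it was released. Blots will only verify protease activity. Protease probably accompanies its folded substrate into the organelle and continues cutting, so intact bands could make very different variants look equal. This mechanism is unproven, and we will plot both readouts to see whether they diverge.

We will accept only unsaturated images taken with identical settings. RFP must be punctate in protease-free controls and diffuse in untagged controls.

Peroxisomes will be segmented on YFP. After background subtraction, B will be mean RFP intensity in peroxisomes over that in cytosol. We will weight this by volume as f = Bv/(Bv + 1 − v), taking the peroxisomal volume share v as 0.0085.

Variants will be ranked by descending f at a single protease level, matched by CFP, that leaves RFP measurable in both compartments. Absolute fractions will be reported as approximate. Should any variant alter peroxisome abundance, we will re-estimate its v.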